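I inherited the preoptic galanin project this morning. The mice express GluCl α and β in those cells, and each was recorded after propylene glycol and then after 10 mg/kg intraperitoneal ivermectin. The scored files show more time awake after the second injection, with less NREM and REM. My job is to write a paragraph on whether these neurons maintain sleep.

I can't make that claim, even tentatively. This much ivermectin can produce the same pattern in mice lacking the channel, and a vehicle comparison cannot separate the two causes. My paragraph will say so.

I'll repeat at 5 mg/kg alongside β-only mice, which have no functional channel. Dropping to 2.5 risks losing the effect altogether. Evidence for that narrow range is thin, so I must check that control sleep stays steady and the targeted cells go quiet. Then I'll subtract the controls' ivermectin-minus-vehicle change from the change in two-subunit mice.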